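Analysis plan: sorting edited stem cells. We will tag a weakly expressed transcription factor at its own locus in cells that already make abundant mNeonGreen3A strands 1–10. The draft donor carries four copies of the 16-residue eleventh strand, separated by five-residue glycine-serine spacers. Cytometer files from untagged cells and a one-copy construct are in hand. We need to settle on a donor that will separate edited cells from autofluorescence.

We will revise the repeat before ordering donors. Four native strands give only about 1.3 times the signal of one, probably because they stick together, although that explanation rests on structure prediction. Each repeat will keep positions 1–13 and its spacer, losing the dispensable aspartate and two methionines. Candidates will end in one or two added aspartates, with either phenylalanine or tyrosine at position 12. Because single tags can hide the defect, we will run four-copy protein fusions through the cytometer beside the native array, choosing by median ratio of green signal to a co-translated reference.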